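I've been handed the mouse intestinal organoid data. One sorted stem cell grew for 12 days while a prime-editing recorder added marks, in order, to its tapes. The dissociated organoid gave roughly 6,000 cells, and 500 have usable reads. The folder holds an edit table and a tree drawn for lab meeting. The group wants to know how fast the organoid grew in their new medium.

The usual shortcut would be to keep a UPGMA clustering tree and let a Bayesian editing model redo its branch lengths, but that can inflate growth more than twofold. The suspected reason makes sense to me. An ancestor can hold only the leading edits common to all its descendants, so one misplaced cell leaves it nearly blank. If the model can't move that cell, it moves the division toward the start, and a pile of early divisions reads as fast growth.

So here is my order of work.

First, I'll let topology and times vary together in SciPhy under BEAST 2. Each tape gets its own editing rate, insertions get unequal probabilities, and the origin stays at 12 days. A thousand cells takes around two weeks, so 500 should be manageable. A random subset would be quicker but less precise.

Second, if I can't get the cluster time, I'll make a UPGMA tree using distances that respect edit order and multiply each branch by 12 over the root height. Then I'll fit a birth-death-sampling model without touching those times. I'd have to mention that its dates may run early and its interval ignores uncertainty in the tree.

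Third, I'll leave the sampling fraction free, then repeat with it pinned at 500/6,000. Dissociation and filtering needn't pick cells evenly, and pinning it can bias growth. The fitted value is an effective parameter that may sit well away from the count.

Fourth, I'll report r, birth minus death, with its interval. The data can identify that difference even though they can't separate birth, death and sampling.

Finally, I'll compare exp(12r) with 6,000 and ln(2)/r with known organoid doubling times. If I allow growth to slow over time, I still need both checks, because an absurd early burst can produce the right total.

This guidance rests on little evidence, and organoids may behave differently. Before trusting any rescaled tree, I'll look for tapes that filled early and ask whether editor activity stayed steady.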